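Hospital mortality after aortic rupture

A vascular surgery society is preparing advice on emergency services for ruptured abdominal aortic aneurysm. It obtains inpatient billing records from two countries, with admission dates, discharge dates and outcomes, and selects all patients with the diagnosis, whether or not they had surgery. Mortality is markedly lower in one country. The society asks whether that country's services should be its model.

A hasty ranking could praise a country for deaths that its inpatient records leave out. Many patients with rupture die within hours of arrival. If one system bills these deaths as outpatient emergency visits and the other as admissions, identical selection criteria penalize the second.

Find out how each country bills them, and compare the proportions of deaths falling on the admission date. If recording is alike, ordinary rates will serve. Otherwise, with inpatient records alone, delete from both countries every stay that begins and ends on one date, whatever its outcome. Mortality is then (deaths − same-day deaths)/(cases − same-day cases). Should emergency records become available, instead add unadmitted deaths with rupture listed first to both deaths and cases wherever they were omitted. Present original and aligned ratios, each standardized by age and sex.

These corrections have support in myocardial infarction, but their performance in rupture is uncertain, so check that they agree if possible. Exclusion also removes same-day operative deaths, which matter to surgeons, and no remaining difference by itself proves better services.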